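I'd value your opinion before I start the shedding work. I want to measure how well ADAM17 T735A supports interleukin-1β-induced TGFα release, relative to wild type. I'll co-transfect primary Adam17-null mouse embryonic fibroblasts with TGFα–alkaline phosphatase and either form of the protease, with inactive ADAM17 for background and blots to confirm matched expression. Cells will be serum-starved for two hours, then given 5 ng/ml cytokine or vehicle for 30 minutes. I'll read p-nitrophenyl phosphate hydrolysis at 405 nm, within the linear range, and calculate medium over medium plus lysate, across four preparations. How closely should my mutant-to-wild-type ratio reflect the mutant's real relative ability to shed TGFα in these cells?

The first thing I would consider is whether the phosphatase changes how TGFα is cleaved. It is a bulky addition and could affect trafficking or absolute cleavage rate. However, it sits at the extracellular end, leaving the membrane-proximal cleavage site intact, while residue 735 is on the cytoplasmic side of the protease. Both forms of ADAM17 meet the same reporter with the same catalytic domain, so a general effect of the tag largely cancels. To distort your ratio, it would have to affect the mutant differently from wild type, and there is little reason to expect that.

The other concern is compression of a real difference. Release by other proteases, such as ADAM10, adds to both readings and pulls their ratio towards one, but your inactive ADAM17 wells measure that contribution. Substrate depletion would do the same if wild type exhausted the accessible reporter. Thirty minutes of cytokine is a short, moderate stimulus, so I would expect that effect to be small unless you see much of the reporter released or an early plateau. Expressing release as a fraction of the total also corrects for most variation in reporter delivery, and your blots cover protease expression.

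I would expect your ratio to be a good reflection of the mutant's relative ability to shed TGFα in these cells at this expression level, limited mainly by variation between preparations. Subtract the matching inactive-protease fraction from each condition, then subtract vehicle from IL-1β, and calculate mutant over wild type within each preparation. Report basal shedding alongside it, so that a changed baseline isn't mistaken for changed inducibility. As a rough guide, with a healthy wild-type response, a twofold defect should be clear, whereas a 10–20% difference may be hard to resolve. I would go ahead as planned.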